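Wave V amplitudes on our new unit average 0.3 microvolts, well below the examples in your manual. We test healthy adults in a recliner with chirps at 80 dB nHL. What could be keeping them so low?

The likeliest cause is the level. At 80 dB nHL, a standard chirp excites a broad stretch of the cochlea and loses synchrony, so wave V can be smaller than at 60. An amplitude of 0.3 microvolts is on the low side, but doesn't by itself suggest a faulty unit.

In two or three people, record chirps at 40, 60 and 80 dB nHL and a click at 80, without moving the electrodes. If the chirp response is larger at 60, or the click beats it at 80, you have your explanation. Use clicks or a level-specific chirp for high levels, and keep the standard chirp for 60 and below. If your chirp is bass-weighted, also try a spectrally flat one, since strong early low frequencies can shrink the contribution from the cochlear base.

If everything is small, check the high-pass filter next. A setting of 100 to 150 Hz removes some of wave V's slow energy, so try 30 Hz. Then check the montage, since vertex gives a larger wave V than forehead. Use a rate near 20 per second, measure from peak to following trough, and compare against the example's own settings, remembering that manuals tend to show good responders.

If responses remain small, especially if they are also late, reseat the inserts, inspect the tubes and have the calibration checked. If the waveforms replicate and click latencies are normal, carry on and use your own amplitude norms.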